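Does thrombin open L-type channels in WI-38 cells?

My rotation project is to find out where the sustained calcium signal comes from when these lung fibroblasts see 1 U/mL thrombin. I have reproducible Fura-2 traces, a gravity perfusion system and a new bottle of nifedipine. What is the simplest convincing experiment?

Most people would preincubate with nifedipine and look for a smaller response. However, even 1 µM may elevate fibroblast Ca²⁺, imitating inhibition by shifting the baseline or draining stores. This is thinly documented, so test your cells.

First substitute 50 mM KCl for equimolar NaCl. No signal in thrombin-responsive cells makes L-type involvement unlikely. If potassium works, image fresh cells for two minutes before nifedipine and throughout a ten-minute wash-in, with vehicle controls. Add thrombin only if the trace stays level. Otherwise, switch to an unrelated blocker and check it likewise.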